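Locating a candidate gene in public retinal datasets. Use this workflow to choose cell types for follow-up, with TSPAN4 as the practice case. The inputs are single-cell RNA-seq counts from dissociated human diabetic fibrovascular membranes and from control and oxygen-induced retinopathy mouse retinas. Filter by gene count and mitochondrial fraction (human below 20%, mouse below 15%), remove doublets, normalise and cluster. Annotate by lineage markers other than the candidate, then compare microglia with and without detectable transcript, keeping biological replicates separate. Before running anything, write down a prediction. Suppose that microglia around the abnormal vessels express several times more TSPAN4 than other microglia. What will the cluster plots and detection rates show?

A microglial cell beside an abnormal vessel begins with several times more TSPAN4 RNA than its distant neighbours. After excision it loses its blood supply, waits, and is typically digested warm for tens of minutes, losing processes before capture. Within minutes it can induce FOS, JUN and heat-shock genes, which raises the possibility that preparation creates the TSPAN4 signal. However, TSPAN4 is not a typical immediate-early gene, and control and retinopathy cells within a dataset should experience similar handling. Preparation would have to induce it selectively, or erase a severalfold difference, within that short period. More probably, the cell body reaches the droplet with much of its original RNA difference intact. A dissociation-stress score offers a simple check.

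At capture, only a fraction of those molecules are counted. As a rough illustration, means of 0.1 and 0.5 counts per cell give detection rates of 10% and 39%. If vessel-associated cells make up a fifth of retinopathy microglia, overall detection rises from about 10% to 15%. Dropout therefore dilutes the contrast without removing it, although many negative cells will be true expressers. Deeper-sequenced cells also test positive more often, so the comparison should be made at similar depth.

The cell also loses its address. One gene will not create a cluster, but cells near abnormal vessels probably share a broader activation programme that groups them together. Their actual location remains an inference.

The prediction is that TSPAN4 will appear patchily among microglia, with stronger and more frequent detection in an activated region or subcluster, and a smaller overall increase in retinopathy over control mice. Human membranes should contain positive microglia-like cells, although they provide no healthy comparison. Vascular cells, stromal cells or macrophages may also express it. This pattern would justify choosing microglia for follow-up, using in situ hybridisation with microglial and vessel markers to establish their position.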